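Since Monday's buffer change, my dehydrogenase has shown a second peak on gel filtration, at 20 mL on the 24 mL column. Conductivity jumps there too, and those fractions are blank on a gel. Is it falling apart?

No, that's almost certainly a salt peak. On a 24 mL column, 20 mL is about where small molecules emerge, and the conductivity jump and blank gel both fit a mismatch between sample and running buffer since Monday. Dissociated subunits would elute earlier and show on the gel. The UV signal probably comes from something like imidazole, oxidized DTT or free NAD(H).

- To confirm, inject the same volume of sample buffer alone, which should reproduce the peak. Concentrator flow-through is an even better blank because it includes any free cofactor.
- Overlay the main peak on an older run. If its position and area per amount loaded match, the protein is intact.

Collect the main peak, discard the late fractions and carry on.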